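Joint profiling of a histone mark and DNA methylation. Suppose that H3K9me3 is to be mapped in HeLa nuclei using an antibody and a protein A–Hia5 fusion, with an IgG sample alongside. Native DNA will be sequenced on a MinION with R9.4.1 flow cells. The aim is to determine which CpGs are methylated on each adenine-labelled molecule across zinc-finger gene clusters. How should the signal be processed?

It is tempting to obtain both marks from Megalodon's all-context model, but added 6mA shifts the current and can corrupt its CpG calls. On amplicons labelled with Hia5 in vitro, they are little better than chance read by read. Its averaged levels in antibody-labelled human DNA still match bisulfite well, though less well than nanoHiMe's, and averaging can mask individual errors.

Call CpGs with nanopolish or nanoHiMe, both of which lose only slight accuracy. Accept log-likelihood ratios of 1.5 or more as methylated and −1.5 or less as unmethylated, discarding intermediate values. Obtain 6mA from nanoHiMe, which resolves 50-bp windows and not single bases.

Before substituting another caller, run it beside nanopolish on the labelled and IgG reads. Compare both with one bisulfite reference at identical CpGs, within and outside peaks. To assess single reads, use amplicons treated with M.SssI, Hia5, both or neither. A deficit shared by the control suggests a general difference between callers. If the deficit appears only with 6mA, return to nanopolish or nanoHiMe.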